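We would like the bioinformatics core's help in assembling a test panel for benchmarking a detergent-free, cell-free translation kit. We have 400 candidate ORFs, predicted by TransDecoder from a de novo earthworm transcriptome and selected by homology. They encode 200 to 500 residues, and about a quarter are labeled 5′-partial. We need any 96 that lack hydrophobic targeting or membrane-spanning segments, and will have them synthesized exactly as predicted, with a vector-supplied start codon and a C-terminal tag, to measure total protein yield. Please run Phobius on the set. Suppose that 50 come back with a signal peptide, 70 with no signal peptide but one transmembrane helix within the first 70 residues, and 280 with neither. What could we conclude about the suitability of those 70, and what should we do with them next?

A single predicted helix near the N-terminus has several possible meanings. It could be a true membrane anchor, or a cleavable signal peptide that Phobius has misclassified, since both have a hydrophobic core. In a 5′-partial ORF, it could also be an internal helix brought near the start by truncation, or a signal peptide displaced by extra residues translated upstream of the true start. The 70 therefore cannot all be described as membrane proteins.

That ambiguity does not affect their suitability, because targeting and membrane-spanning segments are both excluded. Nor would a naturally soluble mature protein rescue a candidate. The ORFs will be synthesized exactly as predicted, and a kit without processing membranes would be expected to leave the hydrophobic segment attached.

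Some calls may be false positives, such as a buried helix in a soluble protein, and some of these proteins might give good total yields despite aggregating. Finding the false positives would be worthwhile only if candidates were scarce. There are 280 with neither feature for 96 places, leaving 280 − 96 = 184 spare. Even if all of the roughly 400/4 = 100 partial ORFs fell in that group and were set aside, 280 − 100 = 180 would remain.

The converse worry is that a partial ORF among the 280 looks clean only because its signal peptide is missing. That segment would also be missing from the synthesized product, so the construct would still qualify. The vector supplies the start codon, and the readout is total yield, which does not require native function. Any bias from exclusion is likewise acceptable, since any 96 will do.

The 70 should be treated as failing the selection criterion, with their native localization unresolved, and dropped without further analysis. The 96 should be chosen from the 280. Confidence in this decision is high, even though a few individual predictions may be wrong.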